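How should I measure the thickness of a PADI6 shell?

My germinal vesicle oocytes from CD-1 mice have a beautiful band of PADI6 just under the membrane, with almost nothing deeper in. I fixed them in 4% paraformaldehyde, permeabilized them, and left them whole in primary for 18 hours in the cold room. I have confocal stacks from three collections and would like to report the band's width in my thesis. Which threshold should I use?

In paraformaldehyde-fixed whole oocytes, the apparent position of lattice proteins can depend on time elapsed since fixation. Eighteen hours is enough to produce a false shell, so restain before measuring anything. It looks like poor penetration, but extra detergent does not remove it, and a night in plain buffer before staining also produces it. Incompletely fixed protein probably moves, though that is unproven.

Collect in the morning and mount that afternoon. Use 30 minutes of 4% paraformaldehyde, a wash, and 30 minutes of 0.5% Triton X-100. Rinse three times, five minutes each, in PBS containing 1% BSA and 0.5% normal serum. Go straight into primary for just one hour at room temperature. Wash, give the secondary an hour at room temperature too, wash, and mount.

Mean cortical intensity divided by mean interior intensity should be near one in an unsaturated equatorial plane with the nucleus masked. Not every lab sees this effect, so check whether sibling cells kept overnight before staining give a higher value. Verify any surviving band in cryosections.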